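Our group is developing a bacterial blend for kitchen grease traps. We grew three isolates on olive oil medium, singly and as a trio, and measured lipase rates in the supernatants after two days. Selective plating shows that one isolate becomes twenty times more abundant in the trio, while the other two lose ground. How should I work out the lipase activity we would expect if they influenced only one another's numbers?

Measure how each isolate's lipase activity depends on its final density when grown alone. Output may saturate, so per-cell multiplication could exaggerate the booming isolate's share and shortchange the declining two, suggesting interactions that do not exist.

Cover each isolate's single and trio counts, with oil and timing unchanged. Graded doses of enzyme-free spent medium from its partners may lift the weak grower. After confirming that rates add in blended supernatants, evaluate all three curves at the trio counts and sum them. Show the simple monoculture total alongside, because it may predict equally well.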